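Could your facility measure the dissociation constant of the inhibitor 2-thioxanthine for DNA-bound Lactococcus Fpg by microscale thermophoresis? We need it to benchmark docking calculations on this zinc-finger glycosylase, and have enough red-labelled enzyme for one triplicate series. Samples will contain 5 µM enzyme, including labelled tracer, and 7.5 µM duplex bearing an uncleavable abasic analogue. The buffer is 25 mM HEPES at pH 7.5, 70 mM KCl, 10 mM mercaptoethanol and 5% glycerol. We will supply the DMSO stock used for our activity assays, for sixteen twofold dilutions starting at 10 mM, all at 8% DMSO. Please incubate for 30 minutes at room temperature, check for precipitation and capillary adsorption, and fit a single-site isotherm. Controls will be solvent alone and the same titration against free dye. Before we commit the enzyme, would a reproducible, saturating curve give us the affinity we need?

A saturating curve gives a dissociation constant only if it reflects reversible binding to an intact complex. The duplex is in excess and Fpg binds abasic analogues tightly, so nearly all the enzyme should start on DNA. Your controls address precipitation, adsorption and direct effects on the dye. Enzyme at 5 µM would deplete a tight inhibitor, but the quadratic form of the single-site fit handles that unless the constant is well below the enzyme concentration.

Holding DMSO at 8% equalises its effects across capillaries, but what has it done to the inhibitor during storage? DMSO is a mild oxidant, and sulfur compounds such as 2-thioxanthine can form disulfides in it. Your stock must be at least 125 mM and has already been in use. If just 1% of the compound has dimerised, the top sample receives 50 µM disulfide, ten times the enzyme concentration. Such a disulfide can attack the cysteines of the zinc finger, releasing zinc and weakening the grip on DNA.

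Fresh mercaptoethanol at 10 mM should remove much of that oxidant, and bound DNA may shield the finger, so damage is far from certain. However, the reduction passes through a mixed disulfide that is itself reactive, and neither the stock's condition nor the completeness of protection is known. Any enzyme that lost zinc and released DNA would move differently in the temperature gradient. That signal would grow with dose, level off as intact enzyme ran out, and repeat well after identical thirty-minute incubations. Neither solvent alone nor free dye would expose it, and you would be benchmarking docking against the extent of a chemical reaction.

I would therefore not accept the curve alone. Make the stock from solid on the day, and first incubate unlabelled complex with the top dose in this buffer, checking after desalting that it retains zinc as well as a solvent control does. If it does, we will commit the labelled enzyme, and I would be reasonably confident in the fitted affinity.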